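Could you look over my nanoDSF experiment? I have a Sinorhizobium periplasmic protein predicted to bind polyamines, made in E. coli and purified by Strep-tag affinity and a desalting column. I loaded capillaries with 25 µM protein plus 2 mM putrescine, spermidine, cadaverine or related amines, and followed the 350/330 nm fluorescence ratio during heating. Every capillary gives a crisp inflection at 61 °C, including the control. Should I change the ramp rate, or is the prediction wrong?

Dialyse the protein against four fresh changes of buffer, stirring hard, before you alter anything else. E. coli is rich in polyamines, and your protein may have kept one through both columns. A loaded preparation can look inert even with 2 mM of the right compound, yet gain around 10 °C from it after thorough dialysis. Reading tryptophan fluorescence does not protect you, because the trouble lies in the sample. Nor should you count on excess ligand to reveal binding, although equilibrium theory suggests it would.

Next, run the identical amines with identical settings, alongside some untreated protein. A drop in the control's melting temperature suggests that something has left the site. This explanation is inferred from only a few proteins, so use mass spectrometry if you want a direct test.

Should the amines still do nothing, denature in 6 M guanidine hydrochloride, refold over two dialyses, filter, and retest once you see a cooperative transition. Only then try other chemical classes. Confirm responses of roughly 2 °C upward by titration calorimetry.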